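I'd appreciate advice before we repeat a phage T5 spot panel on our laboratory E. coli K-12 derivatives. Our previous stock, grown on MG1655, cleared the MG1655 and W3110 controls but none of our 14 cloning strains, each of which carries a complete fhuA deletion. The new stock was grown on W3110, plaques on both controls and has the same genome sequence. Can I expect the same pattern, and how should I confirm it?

Yes, expect the controls to clear and the 14 cloning strains to remain resistant.

A change of propagation host matters when a phage can enter the test cells and then meets defences such as restriction. Modifications acquired in the previous host may then decide whether its DNA survives, and stocks with identical sequences can differ severalfold in range. Your resistant strains, however, all lack fhuA, which encodes the receptor T5 needs to deliver its DNA. Growing the phage on W3110 cannot supply that missing protein. An ordinary confirmation is enough.

1. Streak the cloning strains and both controls from frozen stocks, and start cultures from single colonies. This reduces the chance of testing a mixed culture.
2. Titre the new stock on MG1655 and adjust it to the concentration you used previously, so that the results are comparable.
3. Pour soft-agar lawns using your usual medium. Spot the working stock, a tenfold dilution series and a buffer control on each strain, in triplicate.
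4. Incubate as before and record clear, turbid or absent zones. Accept the run if both controls give countable plaques and the buffer leaves no mark.
5. Calculate efficiency of plating as the titre on each strain divided by the titre on MG1655. Where there are no plaques, report the value as below your detection limit.
6. If a cloning strain unexpectedly gives plaques, check its identity and deletion by PCR, then check the stock for a contaminating phage. A faint mark confined to the undiluted spot does not establish infection.

If the pattern holds, put the new stock into routine use and note its producer on the tube. You do not need parallel stocks from several hosts, reciprocal passage or methylation analysis to answer this question.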